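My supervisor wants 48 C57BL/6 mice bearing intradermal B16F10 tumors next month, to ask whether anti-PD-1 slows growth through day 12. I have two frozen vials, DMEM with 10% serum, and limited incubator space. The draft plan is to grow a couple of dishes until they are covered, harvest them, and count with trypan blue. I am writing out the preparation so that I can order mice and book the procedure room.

The customary plan is to fill the dishes and trust a high viability, but that can approve cells that have lost much of their tumor-forming ability. At 80–100% confluence, B16F10 becomes dendritic and heavily pigmented without necessarily dying. The resulting black pellet looks right for a melanoma, although pale cells make better tumors.

So I must find more shelf space. My 48 doses of 2 × 10^5 viable cells total 9.6 × 10^6, and five 10 cm dishes at 4 × 10^6 apiece give a comfortable margin.

1. I will thaw into our medium, split when 50–60% confluent, and use the cells after three to five passages.
2. Every passage stays under 80%, or about 6 × 10^6 per dish. Even 1.5 × 10^6 may reach that by the next day, so I will track growth daily.
3. Every pellet gets inspected. Gray through white passes, whereas black sends me to the second vial regardless of viability. Darkening medium and dendrites are additional alarms.
4. I will order mice to be seven to nine weeks old at injection, with spares. Gray or black shaved skin rules a mouse out, because it is thick and prone to leakage.
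5. The suspension must be at least 95% viable, stay on ice, and be used within sixty minutes. Each bleb should travel with tugged skin, or it is too deep.
6. Before randomizing on day 4, I will apply a preset exclusion of tumors below 2 mm, which rarely exceed 5 mm by day 12. Most should be 2–4 mm. Unless over 90% of mice exceed 2 mm, I will audit color, confluence, counting, viability and needle depth.

My power calculation must tolerate final diameters of roughly 5–15 mm. Support for the color rule is limited to one laboratory, so I will photograph our pellets and see how they relate to growth.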